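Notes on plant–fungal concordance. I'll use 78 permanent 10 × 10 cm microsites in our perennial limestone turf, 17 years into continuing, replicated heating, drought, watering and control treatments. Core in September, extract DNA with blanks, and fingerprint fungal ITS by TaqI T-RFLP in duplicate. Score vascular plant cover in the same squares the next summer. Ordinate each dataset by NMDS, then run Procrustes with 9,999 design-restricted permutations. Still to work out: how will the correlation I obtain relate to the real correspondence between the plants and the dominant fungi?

I first wonder about the gap between September coring and next summer's survey. To distort the match, turnover would have to reshuffle which squares resemble each other. In perennial turf after 17 years of continuing treatments, most plants hold their ground, so I expect only slight blurring.

Coring also cuts roots and opens gaps in the squares I later score. A 2 cm core removes about 3% of the area, though, so narrow, sparing cores should leave cover largely intact.

Then I consider what the laboratory steps do. Extraction and PCR favour some fungi, and TaqI gives some unrelated taxa the same terminal fragment. With fungal-selective primers keeping root DNA out of the profile, these effects mainly cost resolution, and I see no reason for them to invent a plant-shaped pattern.

I would therefore read the correlation as a reasonable, probably somewhat conservative, index of the real correspondence between plants and dominant fungi, provided NMDS stress is acceptable. I would judge it against the permutation distribution, since Procrustes fitting gives a positive value even by chance. It includes shared responses to treatment and soil conditions, so it measures concordance without showing that either community drives the other.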